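An antibody assay for the blood protein ANGPTL3 may be meant to tell how much is available to inhibit a lipase. Inhibition takes three-chain assemblies, but ordinary assays also count the apparently inactive single chains, and so overstate the working pool.

Likewise, qPCR is used to find which mouse thymus cells make an introduced antigen. It may identify too many, possibly because RNA from the noncoding strand gives the same product as the true message. Each signal has more potential sources than its label admits.

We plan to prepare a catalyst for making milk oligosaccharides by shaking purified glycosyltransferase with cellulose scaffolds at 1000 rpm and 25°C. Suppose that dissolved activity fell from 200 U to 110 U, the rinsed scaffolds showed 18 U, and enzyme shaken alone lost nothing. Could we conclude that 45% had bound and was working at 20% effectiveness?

The missing 90 U has also been given a single label, "bound", and anything else that removes activity will swell it.

| Case | Signal | Intended target | Also counted |
|---|---|---|---|
| Blood | Antibody binding | Three-chain form | Single chains |
| Thymus | PCR product | Coding RNA | Possibly noncoding RNA |
| Scaffold | Lost activity | Bound enzyme | Inactivated, dissolved enzyme |

Thus 45% is only a ceiling on yield, and 20% a floor on effectiveness. You might blame damage on binding when poor uptake deserves more attention.

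**What to know.** Agitated scaffolds can inactivate enzyme that remains in solution, even though enzyme shaken alone is stable. Both figures can be wrong about twofold.

**What to do.** Measure total protein initially (P₀) and in supernatant plus rinses (P₁), checking for precipitate and blanking with buffer shaken with scaffold. Report yield as (P₀ − P₁)/P₀. Multiply P₀ − P₁ by the initial specific activity, and divide the 18 U by that product to obtain effectiveness.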